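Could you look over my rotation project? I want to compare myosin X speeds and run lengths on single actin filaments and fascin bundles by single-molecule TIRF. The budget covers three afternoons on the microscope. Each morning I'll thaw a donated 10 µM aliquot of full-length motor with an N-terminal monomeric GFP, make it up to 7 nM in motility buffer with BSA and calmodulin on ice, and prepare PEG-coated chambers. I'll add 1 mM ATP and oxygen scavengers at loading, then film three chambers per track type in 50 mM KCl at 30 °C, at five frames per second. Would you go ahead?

The imaging conditions look reasonable. At several hundred nanometres per second, a motor will move roughly a pixel per frame, so micron-length runs will be well sampled, although the shortest runs on single filaments may be missed. Monomeric GFP should not cluster the motors, calmodulin keeps the lever arms occupied, and BSA and PEG limit losses to surfaces. Some oxygen scavengers acidify the buffer, but adding them at loading leaves little time for that.

My concern is the morning dilution. Besides giving you resolvable spots, it changes how much of the motor stays paired. Myosin X needs two heads to walk processively, and your full-length construct has no added zipper to hold them together. Its own dimerization is fairly weak, so a 10 µM stock may contain plenty of dimers, whereas 7 nM, about 1,400 times lower, probably favours monomers. These can fold into an inhibited state, with the tail against the head, and your buffer has no cargo or phosphoinositide to reopen them.

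I don't know how quickly the dimers separate on ice, but waiting from morning to afternoon gives them hours. You could see plenty of GFP spots and hardly any runs. A gradual loss would also make whichever track you filmed last look less able to support movement. Raising the imaging concentration would probably swamp the field before it restored pairing, and a forced dimer would need new protein and could alter the stepping geometry you want to compare.

I would go ahead, but keep the thawed aliquot at 10 µM on ice and dilute a little to 7 nM immediately before each chamber, using two quick steps for accurate pipetting. Start filming at the same short delay each time, ideally within a minute or two, so that both track types see equally fresh motor.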